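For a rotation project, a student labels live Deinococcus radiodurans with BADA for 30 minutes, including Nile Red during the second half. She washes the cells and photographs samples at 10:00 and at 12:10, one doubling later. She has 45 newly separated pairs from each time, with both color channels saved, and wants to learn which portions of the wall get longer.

**Can she locate growth by finding the brightest green?**

No. This pulse colors the periphery but essentially skips septa, although they are growing.

**How can she find the septa?**

She should use the Nile Red membrane signal. The BADA pattern is not widely tested, so she should confirm that her 10:00 septa lack green.

**What comparison answers her question?**

She should compare one starting cell's green and red-only lengths with those around a later daughter pair, ignoring its new septum. If BADA stays anchored, longer green means peripheral expansion, and longer red-only means septum-derived expansion.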